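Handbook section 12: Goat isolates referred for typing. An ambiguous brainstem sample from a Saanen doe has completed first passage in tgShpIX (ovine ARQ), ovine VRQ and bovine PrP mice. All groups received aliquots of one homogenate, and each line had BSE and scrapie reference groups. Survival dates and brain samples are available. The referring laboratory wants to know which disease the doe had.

1. Blot positive brains individually and count 19K, 21K and mixed patterns. Band size alone cannot decide, because BSE sometimes yields 21K and scrapie can yield 19K.
2. Use each line's own references, since identical PrP sequences do not guarantee identical patterns. In tgShpIX, expect very roughly one BSE brain in six to show 21K.
3. Calculate efficiency as fraction positive × survival score, omitting negatives lost before day 100 as uninformative. Score the positives' mean survival as 1.00 (under 200 days), 0.83 (200–299), 0.67 (300–399), 0.50 (400–499), 0.33 (500–599) or 0.17 (longer).
4. Flag the isolate as BSE-like if VRQ efficiency is below both others. This ranking is the central evidence, because scrapie is not expected to share it.
5. Examine glycosylation in bovine PrP mice. BSE is mostly diglycosylated, whereas scrapie-derived 19K is much less glycosylated.
6. Exclude BSE only when profile and blots both support scrapie. Conflict or uniformly poor transmission is inconclusive.

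The evidence is limited and does not cover mixtures. Low titre can distort rankings, so confirm that your references separate.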